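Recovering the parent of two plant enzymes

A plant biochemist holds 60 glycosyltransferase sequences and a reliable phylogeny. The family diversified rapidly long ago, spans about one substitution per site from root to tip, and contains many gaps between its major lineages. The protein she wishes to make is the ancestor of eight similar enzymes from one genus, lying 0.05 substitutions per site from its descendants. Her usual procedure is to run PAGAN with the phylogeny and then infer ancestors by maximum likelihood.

Locate the target node before altering a working procedure. In old, indel-rich families with short internal branches, a correct guide tree can make PAGAN and Clustal Omega less accurate near the root. Someone seeking the founder of this entire family would therefore do better to start with MAFFT L-INS-i or E-INS-i.

Here the target sits just behind the tips. Its sequence is determined mainly by eight close relatives that are easily aligned with one another. Aligners usually perform similarly for such recent splits, and supplying the trusted tree generally helps PAGAN at shallower nodes. The biochemist's usual procedure is appropriate.

She should align with PAGAN, providing the phylogeny, and retain every column. She should then perform marginal reconstruction on that same phylogeny, with indels inferred by likelihood, and extract the node uniting the eight enzymes. The ordinary checks are sufficient: its length should resemble theirs, and poorly supported residues should be recorded.

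The program will also report the family's root, but doubts about that distant sequence are no reason to reject her recent ancestor.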